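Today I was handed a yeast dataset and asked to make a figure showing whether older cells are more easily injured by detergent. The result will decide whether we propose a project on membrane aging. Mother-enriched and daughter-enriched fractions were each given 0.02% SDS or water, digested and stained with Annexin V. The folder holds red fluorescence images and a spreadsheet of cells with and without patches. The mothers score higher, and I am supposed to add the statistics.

Before testing anything, I should ask what else separates these fractions. Mothers have bud scars, and new daughters have none. Scars can display phosphatidylserine in unstressed cells, so mothers could score higher with no difference in injury. Could I subtract the water controls? That could mislead me the opposite way, because a mother already positive at a scar cannot become more positive when wounded. With only a red channel, I cannot untangle this.

I will request new samples of both fractions, given three hours of SDS or water in rich medium. I will loosen the walls with about 50 µg/ml Zymolyase 100T in buffered 1.2 M sorbitol, for 60–90 minutes at room temperature, making sure that both fractions become stainable and the scars persist. Then I will use red Annexin V for 20 minutes, add Calcofluor white, and take complete stacks in both channels.

Everything hangs on the scoring. If a patch sits on a chitin ring, I discard it as a scar. If it sits on a chitin spot, I keep it, because wounds acquire chitin. Ruptured and solidly stained cells get their own column. My value for each sample is 100 × (cells with at least one off-scar patch) / (all cells scored), and I will compare the SDS response between ages using that.

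The scar background is not firmly established, so I need to see that water-control patches mostly occupy rings and that SDS adds patches at spots.

Would DAPI be a shortcut? By itself it would probably overlook most wounds, which seem to close quickly in the presence of calcium. I will give undigested cells from each fraction 15 minutes in DAPI medium with water, SDS, 20 mM EGTA, or SDS and EGTA together. Heavy uptake only in the last would support wounding and resealing, but not a true rate, since EGTA might sensitize them.

If an age difference survives, the proposal can claim more phosphatidylserine exposure outside scars. Today's spreadsheet cannot support that.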